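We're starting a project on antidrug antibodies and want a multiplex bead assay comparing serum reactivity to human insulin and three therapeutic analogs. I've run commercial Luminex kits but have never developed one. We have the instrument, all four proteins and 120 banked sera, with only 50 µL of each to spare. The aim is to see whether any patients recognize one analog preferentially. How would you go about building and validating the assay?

I'd build an indirect IgG assay with each insulin on its own bead region, then confirm apparent preferences by soluble competition. Insulin has very few amines, and several analogs alter them, so coupling alone can create false selectivity. Even analogs with unchanged amines may differ in coupling yield or orientation.

1. Couple each protein to MagPlex beads using EDC/sulfo-NHS, trying 1, 5 and 10 µg per million beads. Remove formulation additives first, and watch for glargine precipitating near neutral pH. Include BSA and anti-human IgG control beads.

2. Before using banked sera, check coupling with two antibodies against different shared epitopes. If one analog reads poorly, attach all four through the same site so they present comparable surfaces. Try biotinylating through a PEG spacer at about pH 6.5 to favor the N-termini. Insulin has two, so purify and verify the product labeled only at B1, then load avidin beads separately at matched density.

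3. Optimize on purchased positive and negative sera, testing 1:25 to 1:400 in PBS with 1% BSA and 0.05% Tween 20. Start with 1,500 beads per region and 50 µL diluted serum, shake for an hour, wash, and detect with 2 to 4 µg/mL PE anti-human IgG for 30 minutes. Wash and read at least 50 beads per region.

4. Validate singleplex versus multiplex agreement, dilution behavior and tolerance to spiked insulin. Aim for CVs below 15% within runs and 20% between days. Set each screening cutoff at the 95th percentile of about 50 insulin-naive, nondiabetic sera.

5. Screen in duplicate with negative, low and high controls on every plate. At 1:50, this takes about 3 µL per patient, so aliquot once and save the rest.

6. Preincubate positives with each soluble insulin separately, at roughly 0.1 nM to 1 µM, using a nonsaturating serum dilution. A truly preferred analog should compete at lower concentrations, or remove signal that human insulin cannot.

Get treatment histories and dose timing if you can, since circulating insulin masks antibodies. If drug tolerance is poor, add acid dissociation with charcoal extraction. If known positives stay weak on beads, switch to a solution-phase radiobinding or electrochemiluminescence assay, which preserves insulin epitopes better.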